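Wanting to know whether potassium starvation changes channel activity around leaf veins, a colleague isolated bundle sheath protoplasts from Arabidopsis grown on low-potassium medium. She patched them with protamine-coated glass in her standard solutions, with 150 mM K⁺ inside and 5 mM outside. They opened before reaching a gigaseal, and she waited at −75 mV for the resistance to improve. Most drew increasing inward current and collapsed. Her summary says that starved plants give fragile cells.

The waiting voltage should be ruled out before starvation is blamed. Even ordinary Arabidopsis leaf protoplasts often fail this way when held negative after opening without a gigaseal. She should approach with the command already at 0 mV and stay there until the current has dropped to a steady level, normally within ten minutes. After checking resistance with small steps, she should separate sweeps by 20–30 seconds at zero. Open K⁺ channels are an acceptable price for survival. Only one laboratory's experience supports this, so she should log losses in both starved and fed material.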